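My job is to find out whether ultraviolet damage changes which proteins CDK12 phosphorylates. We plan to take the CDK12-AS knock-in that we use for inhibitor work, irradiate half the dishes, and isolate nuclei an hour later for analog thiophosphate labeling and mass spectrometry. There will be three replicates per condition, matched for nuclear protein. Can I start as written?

Unequal recovery of material from damaged cells would be most people's worry, but matching nuclear protein covers it.

What bothers me is that we are borrowing a tool from one assay for another with a higher requirement. An activity can be easy to abolish and still yield barely detectable product. Near a detection limit, real signals drop in and out by chance, and comparisons between lists become unreliable.

Our product comes solely from endogenous CDK12-AS, which can label nuclei poorly. Too little kinase or previously phosphorylated sites are the likely reasons, though I can't say which. I might call a site damage-specific because it just missed detection in untreated nuclei, or see no change because the responsive substrates never register.

I won't start yet, because a good line for inhibitor work isn't necessarily good for labeling. First I'll put additional tagged CDK12-AS into the knock-in, check by immunoblot that the level rises, and make sure that cyclin K comes down with the tag. An alkylated aliquot should give a distinctly stronger specific thiophosphate ester signal than the parent line. I'll then split that same population into irradiated and untreated dishes, and look for the polymerase II C-terminal domain in the untreated data before comparing anything.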